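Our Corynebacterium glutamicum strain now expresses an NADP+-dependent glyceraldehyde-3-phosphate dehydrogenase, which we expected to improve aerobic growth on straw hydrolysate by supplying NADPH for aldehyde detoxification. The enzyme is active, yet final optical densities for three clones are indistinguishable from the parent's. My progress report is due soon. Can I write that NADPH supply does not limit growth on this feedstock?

That statement could dismiss a real benefit, because added NADPH sometimes increases reactive oxygen species enough to offset it. First run parent and clones with solvent alone or 10 mg/L butylated hydroxytoluene, using less if it inhibits the parent. Look for engineered cells beating the parent under protection, with an engineered-to-parent biomass ratio higher than in solvent alone. If both strains improve equally, you have merely relieved general stress. The idea rests on formate-grown yeast and results elsewhere are mixed, so check oxidant levels in your cells with dichlorofluorescin diacetate.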